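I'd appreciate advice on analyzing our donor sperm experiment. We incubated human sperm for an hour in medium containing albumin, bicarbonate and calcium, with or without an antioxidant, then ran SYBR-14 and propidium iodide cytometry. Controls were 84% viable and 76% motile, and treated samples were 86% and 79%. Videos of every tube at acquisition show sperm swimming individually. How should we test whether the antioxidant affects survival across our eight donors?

Percentages like yours arise by classifying each gated event as one live or dead sperm, so they describe the tube whenever both kinds enter the gate equally well. Capacitating media can break that assumption by making motile sperm adhere head to head, as stallion sperm do. The excluded aggregates then carry away living cells, and the sample needs a fixable stain, fixation and dispersal.

Your videos show free swimmers in every tube at the time of measurement, so that cause is absent. Viability also sits seven or eight points above motility in both arms, which is the expected relationship. Keep your present assay.

Set compensation with single-stained controls, and place the dead-cell boundary using a killed sample. For each tube, calculate 100 times the SYBR-14-positive, propidium-negative count divided by the total sperm count. Compare treated and control values within donors using a paired t-test, provided the differences look reasonably symmetric without outliers. Plot all eight pairs and give the confidence interval, since a two-point gain may be ordinary variation.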